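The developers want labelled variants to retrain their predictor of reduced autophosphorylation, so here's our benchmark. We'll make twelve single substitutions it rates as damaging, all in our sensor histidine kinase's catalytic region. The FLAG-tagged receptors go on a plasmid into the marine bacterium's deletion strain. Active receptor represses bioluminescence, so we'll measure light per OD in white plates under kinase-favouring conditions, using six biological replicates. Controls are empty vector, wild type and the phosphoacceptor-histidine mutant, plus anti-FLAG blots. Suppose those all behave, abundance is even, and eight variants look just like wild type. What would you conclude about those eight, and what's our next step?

The label the developers need is autophosphorylation, and light sits several steps downstream of it. Phosphate has to pass through the relay, change transcription and lower luciferase output. What matters is whether a partial loss at the first step would survive that journey.

The controls remove several explanations. If empty vector and the histidine mutant are bright while wild type is dark, repression depends on this receptor and its phosphoacceptor, so other kinases are not simply masking everything. Even blots argue against a weak variant being rescued by unusually high abundance. Six replicates make noise an unlikely explanation for eight matches.

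But those controls establish only the two ends of the scale. With plasmid expression and conditions chosen to favour kinase activity, wild type may supply far more phosphate than full repression requires. A variant with a tenth of its rate could then be just as dark. Equal abundance does not help if every receptor is in excess, and more replicates would only measure the same floor more precisely. The output also reflects the balance of kinase and phosphatase activities, so a substitution that weakens both could look normal.

I don't know that the assay is saturated, and the predictor may really be wrong about some of these. However, calling all eight unaffected could teach it that correct predictions of partial damage were mistakes. Lowering expression or titrating the signal might expose differences, but would still measure net signalling.

I would conclude only that the eight retain enough activity to repress luminescence under these conditions, and withhold their autophosphorylation labels. The next step is to measure initial autophosphorylation rates directly with labelled ATP, using matched amounts of receptor in membranes, alongside wild type and the histidine mutant. If the protein carries its own receiver domain, I would disable that aspartate throughout so onward transfer cannot drain the signal. Variants that are reproducibly slower get labelled as reduced, with their rates, and those matching wild type go to the developers as true false positives.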